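Small band differences between Endo H and PNGase F digests

A small membrane protein digested with Endo H can run slightly above its PNGase F product on a Western blot, so anyone expecting the two to co-migrate may mistake the gap for a failed digest. The evidence is thin and comes from Drosophila rhodopsin Rh1, a multipass protein of about 34 kDa.

The likely cause is the single GlcNAc that Endo H leaves attached, whereas PNGase F removes the whole glycan. However, PNGase F also converts the glycosylated asparagine to aspartate, and the added charge could produce some or all of the gap. Separation depends on the protein and the gel, so it shouldn't be assumed even for another membrane protein of this size.

For any protein, co-migration with a PNGase F product cannot exclude a remaining sugar unless the gel resolves that difference. Checking this requires an Endo H-sensitive form of your protein, for example from a glycan-processing mutant. For fly tissue, a workable recipe is to homogenize and sonicate 20–40 heads in denaturing buffer, modifying the New England BioLabs protocol by raising that buffer to a final 1% SDS and incubating for 4 hours at 22°C. Add nonionic detergent before PNGase F, which SDS inhibits.

To check resolution, digest to completion with each enzyme separately and match the final buffers. Run untreated protein, each digest and a mixture of the stopped digests in adjacent lanes, in duplicate. A reproducible doublet in the mixture shows that the gel separates the products.

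If they separate, run your unknown beside both, and digest it with each enzyme too. A band that matches the PNGase F product and shifts with neither enzyme is consistent with having no N-glycan, but is not chemical proof. Add asparagine-to-glutamine and asparagine-to-aspartate site mutants if you need to distinguish sugar from charge. If the mixture gives one band, co-migration cannot establish complete deglycosylation, so try improving the separation or use mass spectrometry.

Treating both products as deglycosylated is right when you are scoring ER versus Golgi forms by the large Endo H shift. For an Endo H-resistant glycan, a higher Endo H band has its usual meaning of an uncleaved glycan, and a protein that was never N-glycosylated should run identically in both digests.

For routine work, allow for a small gap without counting on one. If your conclusion depends on one sugar versus none, run both digests as references, and confirm an important claim by mass spectrometry.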